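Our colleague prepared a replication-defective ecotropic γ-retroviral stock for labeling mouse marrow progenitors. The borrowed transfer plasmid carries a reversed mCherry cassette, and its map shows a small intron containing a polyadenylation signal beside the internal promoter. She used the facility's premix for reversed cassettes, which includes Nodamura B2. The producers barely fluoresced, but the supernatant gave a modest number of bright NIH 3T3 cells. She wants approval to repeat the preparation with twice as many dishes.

Before doubling the dishes, she should repeat the preparation without B2. Reversed cassettes normally lose titer because opposing transcripts form double-stranded RNA, and B2 partly relieves that loss. Her intron appears designed to stop the opposing transcript early. B2 then has nothing to rescue and can reduce yield. It may hinder packaging, although that is unproven and evidence for the penalty is narrow.

She should proceed in this order.

1. Confirm that the intron is oriented with the genome, with its antisense polyadenylation signal, and is inserted 10–30 nucleotides after the internal transcription start. The signal must be trimmed so that it cannot terminate the genome. Splicing then removes the insert before packaging.

2. Check for splice sites flanking the packaging signal. These could cause missplicing, so a backbone without them is preferable.

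3. Transfect only the transfer, packaging and envelope plasmids. Save the premix for reversed cassettes without the insert.

4. Expect nearly dark producers. Early termination prevents mCherry expression from the plasmid, so darkness does not imply failed transfection.

5. Titer using wells with under 20% positive cells. Transducing units per mL equal positive fraction × cells seeded ÷ mL of supernatant. Positive cells should match the brightness of cells given an insert-free vector, indicating efficient splicing.

6. Before accepting B2 or any other additive, test it separately in at least three paired preparations, using empty plasmid to equalize DNA. This will also show how much the premix costs her.

If titer remains low without B2, competing splice sites deserve another look. A later move to VSV-G would add a second suspect, because spliced particles could enter the producers and restart antisense transcription. The effect of B2 would need its own test with that envelope.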